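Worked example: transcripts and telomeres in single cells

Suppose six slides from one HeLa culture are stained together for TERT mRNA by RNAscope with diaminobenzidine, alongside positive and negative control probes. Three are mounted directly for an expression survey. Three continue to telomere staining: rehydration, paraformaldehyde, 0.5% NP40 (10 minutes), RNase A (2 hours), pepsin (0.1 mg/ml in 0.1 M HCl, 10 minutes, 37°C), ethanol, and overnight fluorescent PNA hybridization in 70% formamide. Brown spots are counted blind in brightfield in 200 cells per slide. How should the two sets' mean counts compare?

I first need to consider what a brown spot consists of when telomere staining begins. Peroxidase has already converted diaminobenzidine into an insoluble, cross-linked polymer deposited on the surrounding fixed material. The spot no longer depends on the transcript or the probes, so two hours of RNase can destroy the RNA without erasing its record.

Could the other treatments remove the deposit? To lower the count, they would have to dissolve it, detach it or fade it below visibility. The polymer routinely withstands alcohols and xylene, and neither mild detergent nor formamide should dissolve it. Pepsin in acid is the most plausible threat because it attacks the supporting protein. However, ten minutes at 0.1 mg/ml after a further paraformaldehyde fixation is a limited digestion meant to leave cells in place. Releasing many deposits would probably require obvious destruction of the cytoplasm. I would expect at most the loss of a few marginal spots.

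I also wonder about scoring, since the acid can strip any hematoxylin counterstain and make cells harder to outline. That could affect the assignment of spots in crowded areas, but it leaves the brown dots visible and should barely shift whole-cell counts in well-separated cells. The fluorescent PNA adds no brightfield spots.

I expect the two sets to give approximately the same mean number of TERT spots per cell, within ordinary slide-to-slide variation, with no substantial undercount after telomere staining.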